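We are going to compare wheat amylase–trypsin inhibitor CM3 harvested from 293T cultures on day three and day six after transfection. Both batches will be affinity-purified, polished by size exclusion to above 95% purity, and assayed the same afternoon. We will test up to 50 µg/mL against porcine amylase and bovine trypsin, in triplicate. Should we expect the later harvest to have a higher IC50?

**Best answer:** Extra debris in the older culture is the obvious objection, but your two purification steps should take care of it. Look instead at the gap between the material that earned the name and the material in your tube. An activity found in a natural extract may depend on several subunits, or on how the original organism finishes them. One subunit from a different host can lack it even when freshly made.

Native CM3 sits in a mixed tetramer, and yours will be alone and made by human cells. Whether partners, tags, glycosylation or folding explain the difference is unresolved, but you should expect two flat curves and no IC50 for either harvest. You might conclude that both preparations had failed, while any real difference stayed hidden.

Human-cell CM3 appears to inhibit neither amylase nor trypsin, and soluble CM3, CM1 and 0.19 from Pichia share that failure. It does inhibit α-glucosidase, making this your best-supported readout, although the evidence is sparse and the conditions need validating.

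Prepare yeast α-glucosidase at about 0.1 U/mL in 100 mM phosphate, pH 6.8. Mix 50 µL with 50 µL of each CM3 dilution for 10–15 minutes at 37 °C. Add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and follow 405 nm for 20 minutes, subtracting no-enzyme slopes. Check that acarbose inhibits and a mock purification doesn't, then compare the harvests in identical buffer.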